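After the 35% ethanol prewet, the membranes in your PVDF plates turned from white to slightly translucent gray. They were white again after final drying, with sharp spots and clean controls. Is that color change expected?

Yes, that's expected. Dry PVDF looks white because its air-filled pores scatter light. Ethanol lets liquid into those pores, making the membrane gray and slightly translucent, and it turns white again as it dries.

Even graying is a useful sign that a well has wetted properly. With sharp spots and clean controls, there's nothing to change.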